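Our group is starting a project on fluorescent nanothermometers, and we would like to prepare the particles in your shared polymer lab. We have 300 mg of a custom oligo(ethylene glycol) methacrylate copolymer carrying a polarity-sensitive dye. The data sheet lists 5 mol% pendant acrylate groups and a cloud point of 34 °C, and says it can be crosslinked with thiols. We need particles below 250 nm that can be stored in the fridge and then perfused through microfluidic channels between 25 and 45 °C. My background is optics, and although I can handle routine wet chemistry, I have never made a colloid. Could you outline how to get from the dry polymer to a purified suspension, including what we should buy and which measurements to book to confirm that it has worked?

I would dissolve the polymer, a dithiol and an amine catalyst together in tetrahydrofuran (THF), then drip this into hot water, where the chains gather into droplets and crosslink. Working entirely in water can give equally small particles that dissolve on cooling, probably because the reagents stay outside them.

Buy fresh THF, 2,2′-(ethylenedioxy)diethanethiol, triethylamine, N-ethylmaleimide, sodium dodecyl sulfate (SDS), 0.45 µm PTFE syringe filters and 100 kDa dialysis tubing. Book dynamic light scattering (DLS) and a fluorimeter, both with temperature control, and check that the DLS laser won't excite your dye.

Work in 10 mg batches, protected from light, as the amounts may need tuning for your polymer. Dissolve it in 20 mL THF and filter. Add one dithiol per two acrylates from a 1 mg/mL THF stock. This is about 0.18 mg per batch, assuming an average repeat unit of 250 g/mol. Add catalytic triethylamine (try 0.05 mg, also from a stock), then promptly drip the mixture into 60 mL of vigorously stirred deionised water at 70 °C. Avoid buffer, since salt enlarges the particles. Hold at 70 °C for two hours, vented in a fume hood because the THF boils off.

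Aim for about 80 nm by hot DLS, because the diameter can double or triple on cooling. If the droplets are too large, halve the concentration or add about 0.1 mg/mL SDS to the water.

Cool a sample to 20 °C. Crosslinked particles swell, whereas unlinked ones dissolve into chains of around 10 nm and barely scatter. If they dissolve, continue overnight, or check the acrylate content by NMR and vary the dithiol and catalyst amounts. The more hydrophobic 1,6-hexanedithiol is another option. Once they survive, cap leftover thiols with two N-ethylmaleimide molecules per dithiol for an hour. Dialyse against cold water for three days, changing it twice daily, and refrigerate without freezing.

Measure size and fluorescence from 25 to 45 °C over three cycles, looking for diameters below 250 nm, a polydispersity index below 0.2 and reproducible curves. Repeat after a week in the fridge. Calibrate in your actual perfusion medium, since salt lowers the transition and can cause clumping when warm, and use lifetime or a spectral ratio so that concentration doesn't affect the reading. If particles stick to the channels, precoat these with Pluronic F127.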